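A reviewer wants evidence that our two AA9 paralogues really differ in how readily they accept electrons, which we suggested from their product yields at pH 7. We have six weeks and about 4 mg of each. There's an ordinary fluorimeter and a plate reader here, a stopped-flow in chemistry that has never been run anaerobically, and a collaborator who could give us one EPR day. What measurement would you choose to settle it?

I'd measure reduction rates by stopped-flow, following the rise in tryptophan fluorescence as Cu(II) becomes Cu(I). Air is usually workable because reduction greatly outpaces reoxidation.

First confirm on your fluorimeter that both proteins respond, exciting at 280 nm and reading near 340 nm. Then mix about 2 µM copper-loaded, desalted enzyme with five or six fresh ascorbate concentrations, roughly 20 to 400 µM final, in MOPS at pH 7. The slope of observed rate against concentration gives the second-order constant. This should take under 1 mg each. Repeat one concentration with nitrogen-sparged solutions, and include your original reductant and buffer if different. Phosphate can slow reduction in some LPMOs, so it might affect your paralogues unequally.

If neither protein gives a signal, use the EPR day to compare Cu(II) loss after limited reductant, though that shows extent rather than speed. Also compare peroxide production by Amplex Red and check progress curves for inactivation. Either could explain your yields, which reflect reduction rates only when reduction is limiting.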